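Because a protein's functions share one structure, a mutation aimed at one can injure another, and the target then appears more important than it is. In the kinase Fes, altering a partner-binding pocket leaves its domain folded but perturbs a surface that activates the enzyme. Activity apparently lost through failed binding may really be lost through that surface.

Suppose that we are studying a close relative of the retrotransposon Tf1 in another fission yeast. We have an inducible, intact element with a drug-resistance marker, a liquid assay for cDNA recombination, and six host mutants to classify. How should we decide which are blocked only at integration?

Any integration-negative reference will be a mutant presumed to be selective, as the pocket mutant was. Catalysis corresponds to partner binding, and integrase's other contributions to the activating surface. In Tf1, the protein promotes recombination without catalysis, so a frameshift leaves about 45% of wild type and an inactive protein about 67%. A host matching the frameshift is a third short. We should suspect that a frameshift would admit earlier defects in the relative too, although the numbers may differ.

Make several active-site substitutions, verify normal protein and absent integration, and assay them beside wild type and a frameshift. If the protein helps here too, they should exceed the frameshift. Judge the six hosts against a cutoff slightly below the substitutions' measured mean, excluding any with half the normal Gag or integrase, or less.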